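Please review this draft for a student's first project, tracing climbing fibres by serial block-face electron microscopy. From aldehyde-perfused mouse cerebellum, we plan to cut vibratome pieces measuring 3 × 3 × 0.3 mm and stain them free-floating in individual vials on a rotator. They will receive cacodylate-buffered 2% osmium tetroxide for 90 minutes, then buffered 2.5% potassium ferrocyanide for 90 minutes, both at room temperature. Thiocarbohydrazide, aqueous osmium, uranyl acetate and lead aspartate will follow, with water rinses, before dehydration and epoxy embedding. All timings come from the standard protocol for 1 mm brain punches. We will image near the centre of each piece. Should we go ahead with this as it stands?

Your main departure from the standard protocol is the shape of the tissue, so the first question is whether the reagents will reach the centre. Although your pieces are 3 mm wide, stain enters mainly through their broad faces. The centre is only 0.15 mm from a surface, compared with about 0.5 mm in a punch. Diffusion time scales roughly with distance squared, leaving a comfortable margin even though a punch takes up stain from more directions. Floating the pieces on a rotator keeps both faces exposed.

Each piece contains 2.7 cubic millimetres of tissue, a few times more than a small punch, so it will consume more reagent. That is still only about 3 mg of tissue, while a single millilitre of your osmium solution contains 20 mg of osmium tetroxide. Depletion is unlikely at ordinary volumes in individual vials.

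The thinner pieces will also spend longer fully exposed to each reagent. However, their centres will experience much the same conditions as the outer part of a punch, which these timings already stain well. Gas formation during the thiocarbohydrazide step is chiefly a problem in thicker blocks. Broad slices become brittle after osmium and can chip at the edges, but 0.3 mm is a routine thickness to handle, and you will trim those edges away before imaging.

Finally, cerebellar white matter and the crowded granule layer may slow penetration relative to ordinary neuropil. Over such a short path, with the layers exposed at the cut faces, neither should shield the climbing fibres. Imaging centrally also avoids the vibratome damage at the surfaces.

The risk of poor central staining from borrowing these timings is low, and you can go ahead with the draft as it stands.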